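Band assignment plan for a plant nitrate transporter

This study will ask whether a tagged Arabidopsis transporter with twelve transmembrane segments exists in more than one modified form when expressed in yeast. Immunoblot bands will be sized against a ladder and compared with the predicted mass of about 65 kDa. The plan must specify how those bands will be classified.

Run two preparations together before classifying anything. Extract one portion of disrupted cells directly in 2% SDS and heat at 65°C with reductant. From another, isolate membranes, extract overnight in cold 1% dodecyl maltoside, and spin. Denature both fractions overnight at room temperature in reducing 2% SDS buffer, then load equal cell equivalents.

Size alone misleads for human HGSNAT, whose glycosylated monomer runs below prediction while harsh preparation favors a higher, probably aggregated band. This transporter may share that risk. Flag any upper band that grows at the lower bands' expense under harsh preparation as a suspected aggregate.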